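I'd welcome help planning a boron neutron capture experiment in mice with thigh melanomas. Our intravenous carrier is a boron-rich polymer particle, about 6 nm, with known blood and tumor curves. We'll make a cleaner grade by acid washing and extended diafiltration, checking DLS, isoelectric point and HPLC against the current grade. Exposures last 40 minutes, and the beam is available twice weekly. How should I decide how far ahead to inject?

What catches my eye is extra membrane processing of something barely small enough to pass through the kidney. Washing can carry away the smallest members of a mixture, and around 6–8 nm those are much the quickest to be excreted. The remainder can circulate longer while looking the same in ordinary quality control. Reprocessed metal-bearing particles can behave this way, probably for that reason, although the evidence is thin.

I can't say that your polymer will follow suit. If it does, the existing curves would have you inject too close to the exposure. Boron remaining in blood would capture neutrons and damage normal vessels in the thigh, and the cleaner grade might be judged more toxic when it was only mistimed.

Don't take matching DLS, isoelectric point and HPLC results as permission to reuse those curves. DLS weights diameter to the sixth power and can miss a change of 1–2 nm, so compare the grades directly by Taylor dispersion analysis. You will need animal measurements even if they agree. Give each grade at treatment dose to melanoma-bearing mice, and take at least three at your current interval, 1, 4 and 24 hours and 7 days. Measure boron in blood, tumor, thigh skin and muscle, kidney, liver and spleen, adding points if the fall in blood is poorly located. Then count back from your beam slot so that all 40 minutes lie after blood and normal tissue have cleared, while tumor boron is still high.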